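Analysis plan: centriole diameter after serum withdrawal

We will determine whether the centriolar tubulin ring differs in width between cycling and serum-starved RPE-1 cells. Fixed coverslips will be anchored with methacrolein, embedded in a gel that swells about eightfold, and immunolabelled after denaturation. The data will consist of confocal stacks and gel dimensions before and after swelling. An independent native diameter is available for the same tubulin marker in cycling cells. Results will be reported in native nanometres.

Conversion by the gel factor assumes that centrioles swell as much as the gel, which depends chiefly on anchoring time. Relative to the optimum, expect rings about 15% smaller after 20 minutes in methacrolein and a third smaller after three hours. Gel dimensions will not reveal this loss, so exposure will be timed for every coverslip.

1. We will anchor in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes, separately from gelation, then immediately remove it and wash three times in PBS for 5 minutes each.
2. Gels will polymerize for 1 hour at 37 °C in PBS containing 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, and 0.15% each of APS and TEMED.
3. Denaturation will last 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8.
4. We will wash, expand, stain and re-expand, taking the gel factor as final gel width divided by initial width.
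5. We will measure about 20 end-on centrioles per group at a consistent position along their length. In cycling cells, local expansion equals mean expanded diameter divided by the native reference diameter.
6. We will require local expansion to match the gel factor, staining to be continuous, and the diameter ratio of tubulin to a concentric marker to be preserved.
7. If the factors differ, we will try 3, 7, 10 and 20 minutes of anchoring, since too little also reduces diameter, and then adjust denaturation. We will select the condition that matches the gel, even if another gives larger rings.
8. Only then will we divide diameters by their gel factors and compare the groups.

Support for this time window is limited, so we will recalibrate after any change of target, fixative or sodium acrylate batch.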